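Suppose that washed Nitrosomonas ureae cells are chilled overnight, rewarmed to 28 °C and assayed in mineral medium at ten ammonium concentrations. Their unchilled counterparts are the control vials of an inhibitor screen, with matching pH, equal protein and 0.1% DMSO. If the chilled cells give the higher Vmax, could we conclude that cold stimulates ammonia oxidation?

The reference here has undergone something that the test sample has not. If that handling moves the measurement as the treatment does, the difference shrinks, and it changes sign when the handling is stronger. Freshly crushed rock, for instance, can release more extractable material than weathered rock, probably because crushing exposes reactive surfaces. Subtracting it then gives a negative amount of weathering product.

Likewise, cells mildly harmed by cold could outperform cells slowed further by solvent, and injury would be reported as stimulation.

In Nitrosomonas europaea, and apparently more so in Nitrosospira multiformis, 0.1% DMSO can reduce both apparent Km and Vmax by about a tenth to a third while sparing growth. The mechanism is unknown and reports are mixed, so N. ureae needs its own test. Divide four independent cultures of unchilled cells between solvent-free medium and 0.1% DMSO, run both to saturation, and compare each parameter in pairs. Draw conclusions about chilling from the solvent-free curves.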